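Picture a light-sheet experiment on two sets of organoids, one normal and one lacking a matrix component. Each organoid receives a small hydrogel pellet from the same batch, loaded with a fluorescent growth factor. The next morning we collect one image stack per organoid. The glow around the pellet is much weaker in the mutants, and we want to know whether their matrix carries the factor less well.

Those pellets were equal yesterday, but are they equal now? Tissue can drain a source or destabilise its cargo, so even a factor that spread well can look faint by morning. Image earlier and repeatedly. Each time, measure a thin shell just inside the pellet's surface, at shared, unsaturated settings, and subtract the blank-pellet background. Compare gradients only while the pellets still match. Dividing by final pellet brightness is no reliable rescue, because the gradient also reflects earlier output. A depleted endpoint alone cannot tell source effects from tissue effects.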